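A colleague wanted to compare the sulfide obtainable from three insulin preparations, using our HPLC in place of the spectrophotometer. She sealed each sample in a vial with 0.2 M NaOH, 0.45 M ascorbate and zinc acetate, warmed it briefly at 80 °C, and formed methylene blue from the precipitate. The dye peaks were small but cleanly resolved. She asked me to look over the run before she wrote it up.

The digestion needs repeating without ascorbate. Alkali frees sulfide from protein unaided, whereas ascorbate in NaOH at 80 °C sharply depresses the yield, and chromatography cannot restore that loss. She should combine 0.5 mg protein in 50 µL with 100 µL of 0.4 M trisodium phosphate, which is more reproducible than NaOH, 50 µL of 0.5 M SDS and 15 µL of 10% zinc acetate. With the zinc already present, the sealed vials need 45 minutes of shaking at 95 °C. She can then wash the pellets, develop the dye and inject alongside identically treated standards.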